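A cell biologist would naturally assume that blocking the last step of autophagy, the cell's recycling process, leaves the first step alone. Yet bafilomycin, added to measure turnover, also raises an initiation signal in fed cells, probably through reactive oxygen species. Against that baseline, the response to starvation can look too small.

Microscopists meet something similar with SiR-actin. This live stain can make HeLa cells bulge into blebs even at low doses, probably because it stabilises the filaments it labels. The cells may divide on time while their outlines are distorted.

In each case, the means of observation changes the thing observed, in the controls too.

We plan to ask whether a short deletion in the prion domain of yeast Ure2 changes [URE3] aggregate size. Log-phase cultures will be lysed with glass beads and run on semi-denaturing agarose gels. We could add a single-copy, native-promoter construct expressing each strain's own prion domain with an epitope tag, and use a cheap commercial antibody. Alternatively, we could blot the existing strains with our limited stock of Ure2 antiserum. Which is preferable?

The first route puts a detector into the structure being measured, where it can influence assembly or breakage. Like the drug and the stain, the tagged domain would act throughout the experiment, and like the fed cells, wild type would become a treated baseline. A real size difference might shrink or vanish, and the deletion be judged harmless.

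For Ure2 this is only a suspicion. It rests on another yeast prion, Sup35, where a tagged prion-domain fragment erases one deletion's effect on size despite single-copy expression, the native promoter and a matching mutation.

Spend the antiserum, and compare the fragment-free strains at matched Ure2 levels. If later work requires a tag, try full-length Ure2 carrying the appropriate sequence. Run tagged and untagged pairs together, and adopt the tag only if the direction and approximate size of any difference survive.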